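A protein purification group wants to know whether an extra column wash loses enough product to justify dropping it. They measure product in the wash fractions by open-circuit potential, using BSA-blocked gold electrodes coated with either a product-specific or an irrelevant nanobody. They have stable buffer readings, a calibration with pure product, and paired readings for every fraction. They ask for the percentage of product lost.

The loss is the sum of concentration times volume, divided by the product loaded, so it inherits any error in the voltage difference.

Write the sensing shift as S = B + a, where B reflects binding and a reflects other protein contact. The control shifts by C = b. Then S − C = B + (a − b), which equals B only if both surfaces react alike.

They may not. Even a BSA-blocked control can rise after meeting proteins that wash off. In plain buffer, a and b vanish, so blanks reveal nothing. A rising control exaggerates negative B and masks positive B, and a few millivolts matter when B is around ten.

To suppress b, keep all electrodes overnight at 4 °C in 1× PBS containing 10 nM lysozyme. Rinse with PBS, equilibrate in blank sample buffer for 15 minutes, then rinse and take baselines in 0.001× PBS. Remeasure standards and fractions with 15-minute incubations at physiological ionic strength, rinsing and reading identically.

The recipe may not transfer to every surface. Before calculating losses, verify that product-free matrix leaves both electrodes flat and that product still gives a response.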